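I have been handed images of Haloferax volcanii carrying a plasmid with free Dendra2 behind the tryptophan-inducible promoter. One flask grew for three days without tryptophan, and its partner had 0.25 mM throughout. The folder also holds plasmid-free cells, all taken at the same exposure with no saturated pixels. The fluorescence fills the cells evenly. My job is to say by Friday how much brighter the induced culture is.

Is there anything here that would spoil a simple brightness ratio? Three-day cultures make me pause, because this promoter leaks in stationary phase. With a stable fusion that polymerizes, such as tagged FtsZ1, both flasks could show foci equally often and seem alike. The uninduced spots would really be multiple, small and roughly ten times dimmer, and would clear after about 12 hours of regrowth. The induced cells would tend to hold one bright, lasting focus, probably an aggregate. I would then need spot measurements and a regrowth series.

But this plasmid makes Dendra2 alone. It has no partner to assemble it into spots, and the even signal agrees with that. Any leak simply belongs to the uninduced level I have been asked to measure.

So I will outline the cells, subtract background from each mean pixel value, and plot the three populations on a logarithmic axis. Then I will subtract the plasmid-free level and report the ratio. If uninduced cells are indistinguishable from plasmid-free ones, I will give a lower bound.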